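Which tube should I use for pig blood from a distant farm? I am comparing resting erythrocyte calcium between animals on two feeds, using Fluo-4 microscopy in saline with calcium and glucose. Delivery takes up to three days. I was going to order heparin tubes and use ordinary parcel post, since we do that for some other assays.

Use properly filled citrate-phosphate-dextrose-adenine (CPDA) tubes, refrigerated immediately and shipped at 4°C without freezing. In warm heparin or EDTA, erythrocytes exhaust their fuel and turn leaky, inflating the calcium reading. Arriving fed and intact seems to count for more than retaining plasma calcium, which your saline replaces anyway.

This rests on sparse human data, and labs' findings conflict, so test pigs from both feeds first. Divide signals after 24, 48 and 72 hours of mock shipping by each animal's fresh signal. Accept only delays whose drift is minor against the anticipated feed effect.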